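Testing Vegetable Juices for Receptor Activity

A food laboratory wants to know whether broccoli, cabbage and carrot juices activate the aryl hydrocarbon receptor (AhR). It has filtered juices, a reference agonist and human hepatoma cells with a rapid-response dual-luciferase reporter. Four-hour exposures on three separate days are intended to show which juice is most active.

Most workers would begin by diluting the juices into fresh culture medium. However, DMEM itself can raise reporter output to a few hundred times that in phosphate-buffered saline (PBS), even after dark storage. Fetal bovine serum removes an erratic share of this signal, leaving a baseline that compresses fold induction differently each day.

The remedy is to remove the medium for the exposure. Rinse cells seeded the previous day and apply juice in warm calcium- and magnesium-free PBS, starting at 10% and diluting to non-toxic, subsaturating doses. Test juices, solvent-matched vehicle and reference agonist in triplicate, with and without 10 µM CH-223191, an AhR antagonist. Incubate for four hours at 37°C, confirm attachment and lyse. Fold induction is each firefly/Renilla ratio divided by the mean vehicle ratio in that fluid.

Rankings can reverse between fluids, so repeat key comparisons in pure adult human serum and report both. Because the evidence is limited to carcinoma lines, check your own baseline by comparing vehicle in PBS, serum and medium across several days.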